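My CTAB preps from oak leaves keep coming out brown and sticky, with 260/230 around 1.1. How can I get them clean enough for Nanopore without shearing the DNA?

The brown is oxidised polyphenols and the stickiness is polysaccharide, and both are best removed before lysis with a sorbitol wash. Use young leaves, ideally kept dark for 48 hours, and grind about 1 g in liquid nitrogen. Suspend the powder in cold 0.35 M sorbitol, 100 mM Tris pH 8, 5 mM EDTA and 1% PVP-40, with 1% fresh mercaptoethanol. Spin at 3,000 g for five minutes and repeat until the supernatant is pale and runny.

Lyse in 10 mL of 3% CTAB with 1.4 M NaCl, 2% PVP and 1% mercaptoethanol at 55 to 60 °C for 45 minutes. Treat with RNase A and extract twice with chloroform:isoamyl alcohol. Add 0.7 volumes of room temperature isopropanol and hook the DNA out, since spinning also pellets contaminants. Wash twice in 70% ethanol and dissolve overnight in 10 mM Tris. Use wide-bore tips and gentle inversion throughout.

Aim for a 260/230 of 2.0 to 2.2, with NanoDrop and Qubit readings within about 1.5-fold. If it stays gummy, bring it to 2 M NaCl and reprecipitate with two volumes of ethanol. If it is still dirty, use a Qiagen Genomic-tip or isolate nuclei first. Don't spend long rescuing the brown preps, because oxidised phenolics bind DNA irreversibly.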